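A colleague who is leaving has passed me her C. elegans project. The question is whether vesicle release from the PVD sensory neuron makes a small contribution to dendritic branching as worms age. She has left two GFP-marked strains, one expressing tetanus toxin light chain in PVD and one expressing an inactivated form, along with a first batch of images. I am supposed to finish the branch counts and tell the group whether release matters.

I should add worms carrying only the GFP marker, and compare both of her strains with them and with each other. All three need the same background, age and imaging sessions.

My reason is that an inactivated toxin isn't guaranteed to be inert. The Drosophila version, IMPTNT-V, can change branching a little, possibly through leftover activity. That rests on one kind of fly neuron and may not carry over to worms. But I'm after a small effect, and a control drifting in the same direction could bury it.

So I'll calculate active minus marker for the overall change, inactivated minus marker for the drift, and active minus inactivated for the remainder, each with a confidence interval. A nonsignificant drift won't reassure me unless its interval also excludes anything I'd care about. If the inactivated strain lands in the middle, her comparison may be too conservative.

I'll check that GFP brightness isn't deciding which fine branches I see. Before crediting neural activity, I'll also want a potassium channel silencer to give a similar result.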